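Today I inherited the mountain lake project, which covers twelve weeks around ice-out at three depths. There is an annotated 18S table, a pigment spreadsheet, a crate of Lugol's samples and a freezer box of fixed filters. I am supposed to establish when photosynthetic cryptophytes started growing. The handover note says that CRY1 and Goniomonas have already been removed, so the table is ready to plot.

What would tell me that a remaining read came from a cell with a chloroplast? Only its genus label would, and aplastidic cryptophytes appear to receive labels such as Cryptomonas too. Before the bloom they could supply most of the signal, which is exactly the period I need to get right. My onset date therefore has to come from the microscope.

I will count and size chloroplast-bearing cryptophytes in settling chambers, multiply each taxon's concentration by its mean cell volume, and add the products. Because iodine masks chlorophyll fluorescence, I will use the frozen filters to separate the two cell types more securely. That means amplified probe labeling (CARD-FISH) with CryptoB, a DAPI counterstain, and a chloroplast score for every positive cell. I need to check what else the probe binds and whether known phototrophs still glow afterward.

Then I will read onset from plastidic biovolume at each depth and compare it with the pigments. I do not know whether hidden heterotrophs are common here, since the evidence is narrow. My under-ice filters should tell me.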